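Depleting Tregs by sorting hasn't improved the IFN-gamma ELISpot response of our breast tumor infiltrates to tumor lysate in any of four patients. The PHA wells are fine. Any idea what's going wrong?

My first suspect is antigen presentation, especially if the sort leaves only T cells. Lysate needs processing by APCs, whereas PHA is far less demanding, so those wells mainly show that the cells are alive. Add autologous monocyte-derived DCs, pulsed overnight with about 50 to 100 µg/ml lysate, at one per ten T cells. Use 100,000 to 200,000 T cells per well for 40 hours, and titrate the lysate because it can be inhibitory.

Next is incomplete depletion. If you removed only CD25+ CD127-low cells, you left the CD25+ CD127+ ones, which can be Treg-like in breast tumors, though whether they suppress is uncertain. Stain the depleted fraction for FOXP3, Helios and CCR8. Removing all CD25+ cells can also discard activated tumor-reactive effectors, so try removing CCR8+ and CD25-brightest CD4s instead, whatever their CD127 level.

Third, reactive cells may be too rare or exhausted, which is common in breast cancer, particularly ER+ disease. Then there's little for depletion to reveal.

On the next tumor, compare mock-sorted, depleted and Treg add-back wells at equal effector numbers, with and without DCs. Include unpulsed DCs and a whole-protein recall antigen such as CMV lysate in a seropositive patient. Recall responses that need DCs implicate presentation. If recall works and depletion is clean but tumor lysate stays blank, expand the TILs for two weeks in IL-2 and test against intact autologous tumor cells. If lysate responses are present but unchanged, Tregs may simply not limit this assay.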